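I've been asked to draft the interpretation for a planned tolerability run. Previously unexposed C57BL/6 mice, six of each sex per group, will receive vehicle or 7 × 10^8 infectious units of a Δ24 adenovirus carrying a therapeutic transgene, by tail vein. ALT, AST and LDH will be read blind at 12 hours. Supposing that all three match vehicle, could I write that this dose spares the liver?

That sentence would cover the whole course of an exposure using evidence from its opening hours. Where a second route to damage takes time to get going, a quiet start is just what I would see whether or not trouble was coming.

At 12 hours I'd mainly be testing for the rise that tracks Kupffer cell death, probably a capsid effect. C57BL/6 Kupffer cells take up relatively little virus, so that rise might be small anyway. Injury linked to viral gene expression emerges around 48–72 hours and can be severe, and a toxic transgene could add to it. The early-only pattern of some Δ24 vectors in BALB/c mice gives me no cover. I could end up endorsing a dose that makes animals seriously ill two days later.

All I could write is that no elevation was detected at 12 hours. To say more, I need the same panel from all groups at 48–72 hours too, with weights, clinical checks and preset humane endpoints. Because labs disagree about late injury, I'll request a pilot of our own vector, dose and strain against vehicle at 6, 12, 24, 48 and 72 hours, and keep both an early and a late bleed afterwards.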